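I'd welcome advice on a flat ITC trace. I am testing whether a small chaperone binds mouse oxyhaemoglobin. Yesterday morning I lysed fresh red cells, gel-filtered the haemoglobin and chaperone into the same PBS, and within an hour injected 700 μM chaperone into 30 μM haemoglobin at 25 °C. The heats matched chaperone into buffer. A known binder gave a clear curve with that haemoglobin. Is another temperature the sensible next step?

Yes, go ahead. Oxyhaemoglobin can give false negatives after standing overnight at millimolar concentration without reductant, probably through oxidative damage. Yours was dilute and used straight after gel filtration, and your positive control worked, so the preparation needs no change.

Repeat at about 15 °C with equally fresh material and a matching chaperone-into-buffer blank, because the binding enthalpy might be near zero at 25 °C. If that is also flat, look for weak association by pull-down or NMR. If none appears, report no detectable binding under these conditions.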